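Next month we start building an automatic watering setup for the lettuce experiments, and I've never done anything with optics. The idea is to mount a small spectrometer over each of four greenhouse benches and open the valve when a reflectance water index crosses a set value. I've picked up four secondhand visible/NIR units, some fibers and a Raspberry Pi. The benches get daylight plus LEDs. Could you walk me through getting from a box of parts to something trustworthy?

Build one bench first, and let it only log until you've shown that the index tracks watering need. Lettuce can lose growth before its water index changes much.

- Check that each unit talks to the Pi and has usable signal at 900 and 970 nm, the usual water ratio. Verify wavelengths with a mercury argon lamp.
- Fix the fiber pointing down, seeing mostly leaves. At 50 cm, a typical bare fiber sees about 22 cm across. Keep the electronics cool and dry.
- Warm up for 30 minutes and expose a white PTFE panel to about 80% of saturation. Reflectance is (plant − dark)/(panel − dark), all at the same exposure. Average about 50 scans and 10 nm per band.
- Have a servo swing in the panel and a dark cap for each reading, since daylight and temperature drift. Grow LEDs emit almost nothing at 970 nm, so measure near midday or add a halogen lamp.
- Run three drying cycles with weighed pots and watered controls at different plant sizes, because growth also shifts the index.
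- Set thresholds separately for each unit, since different mirrors or gratings can offset the ratio even with the same model and white panel. To compare values across benches, first have all four read the same wet and dry plants simultaneously and correct them to one scale.
- Use normally closed valves, require three consecutive low R900/R970 readings, and give a fixed dose with a daily cap.

If the index responds too late, let inexpensive load cells under the pots trigger watering.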